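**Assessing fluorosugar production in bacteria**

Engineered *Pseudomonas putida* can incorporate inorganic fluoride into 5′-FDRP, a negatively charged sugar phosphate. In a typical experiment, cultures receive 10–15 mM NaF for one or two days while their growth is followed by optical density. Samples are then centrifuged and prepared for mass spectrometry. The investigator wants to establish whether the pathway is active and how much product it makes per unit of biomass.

Analyze the supernatant, because it probably holds most of the 5′-FDRP. Extracting only cells assumes that charge traps the product, but fluoride can make membranes leaky without visibly slowing growth. An active pathway may therefore leave a nearly empty pellet.

Using submicromolar standards, quantify medium, wash, and pellet. Multiply each concentration by its volume, divide by spike recovery, and express the sum per unit dry weight. Leakage has not been distinguished from export, and the pattern may not extend to other hosts or products, so measure their distribution directly.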